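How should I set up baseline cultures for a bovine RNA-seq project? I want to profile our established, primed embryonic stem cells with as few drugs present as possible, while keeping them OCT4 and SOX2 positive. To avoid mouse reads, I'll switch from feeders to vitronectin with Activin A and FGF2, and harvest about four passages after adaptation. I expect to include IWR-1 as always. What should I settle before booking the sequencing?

Find out whether the adapted cells still need IWR-1. They do on mouse feeders, but in your new conditions they can proliferate and keep both markers for four to five passages without it. Including it from habit could put an unnecessary WNT/tankyrase inhibitor into every baseline sample. Not all labs see the same outcome, so run a pilot.

Establish the cells on vitronectin in N2B27 supplemented with 1% low-fatty-acid BSA, 2.5 µM IWR-1 and 20 ng/mL of each growth factor. Then cross IWR-1 (zero or 2.5 µM) with CHIR99021 (zero or 3 µM). Track cell numbers for five passages and stain for OCT4 and SOX2.

Choose your baseline from the wells lacking CHIR99021. If those look alike, the others provide reassurance: marker loss with the activator, prevented by IWR-1, confirms responsive cells and a working inhibitor.

If removal by itself costs you growth or either marker, sequence with IWR-1 and report it in your methods. If it costs nothing, leave it out and harvest within the window you tested.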